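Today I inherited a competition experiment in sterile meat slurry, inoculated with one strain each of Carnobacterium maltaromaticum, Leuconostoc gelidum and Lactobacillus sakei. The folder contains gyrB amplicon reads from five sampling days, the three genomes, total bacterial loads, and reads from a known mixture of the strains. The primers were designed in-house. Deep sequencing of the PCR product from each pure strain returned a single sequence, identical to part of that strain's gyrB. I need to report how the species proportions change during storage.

Amplicon counts arise from whatever templates the primers manage to copy, so I should first establish what these primers copy. Firmicutes carry parE, a paralogue of gyrB, and broad degenerate pairs such as F64/R353 amplify both. With those primers, parE provides most Carnobacterium and Leuconostoc reads. Leaving it out undercounts them severalfold, and the remedy is to sum both genes for each species.

These are just the organisms that would worry me. However, each pure strain gave only gyrB with the primers used here, and those strains make up the whole community. There is no parE product to recover, so I will do the standard single-gene analysis.

1. I will trim the primers, filter by quality, merge read pairs, denoise and remove chimeras, treating every sample alike.
2. I will extract the amplified gyrB region from each genome and label it by species.
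3. I will assign variants to these three references. Because I have the genomes of the actual strains, I can expect exact or nearly exact matches. Any abundant unmatched variant needs a look, since it could be a contaminant.
4. For each sample, I will calculate a species' proportion as its gyrB reads divided by all assigned gyrB reads. I will not apply correction factors taken from other primers.
5. I will put the known mixture through the same steps and compare its read proportions with its input. Even primers that copy just one gene can favour one species, and DNA extraction can do so too.
6. I will plot the proportions by day, showing replicates separately. I will also multiply them by the total loads, because a species can lose share while still growing.

My report will describe the values as semiquantitative and state any bias seen in the known mixture. I would revisit the choice of what to count only if the primers, PCR conditions or strains changed.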